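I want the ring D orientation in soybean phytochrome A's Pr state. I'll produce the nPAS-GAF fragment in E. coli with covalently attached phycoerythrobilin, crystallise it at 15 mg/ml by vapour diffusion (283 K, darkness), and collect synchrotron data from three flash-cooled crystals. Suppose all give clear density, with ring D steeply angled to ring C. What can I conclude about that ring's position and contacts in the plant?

Let's draw the two chromophores side by side. The plant uses phytochromobilin, in which a C15=C16 double bond conjugates ring D to the rest of the molecule. In phycoerythrobilin that bond is single, and both carbons are tetrahedral. Ring D is cut off from the conjugated system, has an extra rotatable bond and hangs from a stereocentre.

Could the substitute sit differently enough to matter? We'd expect the cysteine link, propionate contacts and rings A to C to preserve the general seating, so wholesale pocket rearrangement is unlikely. But the chemical change lies exactly at the joint we're measuring. Tetrahedral geometry can redirect ring D by tens of degrees and move its edge by an ångström or more, enough to change hydrogen bonds. Native Pr also has a tilted ring D, so a plausible angle proves little, and three crystals would simply reproduce the same substitution.

We can therefore report ring D's position in the phycoerythrobilin adduct and identify candidate pocket residues, but we cannot assign that angle or those contacts to Pr in the plant. For that, we should crystallise the phytochromobilin adduct, or use phycocyanobilin, which keeps the C15=C16 bond, and confirm its Pr spectrum. Contacts from the missing PHY tongue would need a longer construct.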